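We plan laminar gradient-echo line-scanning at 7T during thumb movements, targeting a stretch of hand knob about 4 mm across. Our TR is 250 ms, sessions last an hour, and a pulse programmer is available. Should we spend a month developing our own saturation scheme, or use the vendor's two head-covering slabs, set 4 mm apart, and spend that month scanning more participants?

Best answer: Consider how sharp a border can be when one pulse must cover a great distance. Its transition width goes roughly as thickness over time-bandwidth product, so wide coverage brings a blurry border, however crisp the rectangle on screen. In your case, cortex curving away on either side would leak into the thumb profile and flatten it. More participants would only estimate that flattened profile more precisely.

Vendor slabs at +4 mm give a 7–9 mm line at some sites, while elsewhere they must overlap to become that narrow. To see where yours stand, take phase-encoded images from +4 mm downward, going negative only while the centre keeps enough signal. Pushing them to an actual 4 mm, however, heavily saturates the line itself.

I would therefore build the custom scheme. Use two 15 mm SLR bands 3 mm apart (time-bandwidth product 19, 7.8 ms, 110°) and two 120 mm outer bands (2.7, 3.8 ms, 120°), whose soft edges stay clear of the line. About 4 mm is attainable, though that evidence concerns line profiles on one scanner, not functional sensitivity. Apply root flipping to reduce peak power, keep your TR for SAR's sake, and image the line each session.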